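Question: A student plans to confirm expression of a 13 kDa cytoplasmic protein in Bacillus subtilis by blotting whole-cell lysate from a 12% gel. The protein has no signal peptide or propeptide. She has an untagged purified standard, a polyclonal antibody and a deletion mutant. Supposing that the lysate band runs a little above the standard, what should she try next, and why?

Model answer: An uncleaved precursor is the obvious thought, but this protein has no leader to remove. More relevant is that the standard is measured in isolation and the unknown in a complex mixture. Other components of a sample can alter migration, so position tests identity fairly only against a shared background. If the cell material is retarding her protein, she might wrongly report a modified form.

Lysate does slow the small subunit CfaB from E. coli, which runs above its identical purified counterpart. Whether that extends to Bacillus needs testing, using purified protein in lysate as the reference, ideally from the first run.

She should mix standard into deletion-mutant lysate before adding sample buffer, matching growth, cell equivalents and band strength to the test sample. Four adjacent lanes should hold pure standard, spiked mutant, test lysate and mutant alone. A gap between the first two would demonstrate a lysate effect. She can accept the identification if the middle two align and the fourth lacks the band.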